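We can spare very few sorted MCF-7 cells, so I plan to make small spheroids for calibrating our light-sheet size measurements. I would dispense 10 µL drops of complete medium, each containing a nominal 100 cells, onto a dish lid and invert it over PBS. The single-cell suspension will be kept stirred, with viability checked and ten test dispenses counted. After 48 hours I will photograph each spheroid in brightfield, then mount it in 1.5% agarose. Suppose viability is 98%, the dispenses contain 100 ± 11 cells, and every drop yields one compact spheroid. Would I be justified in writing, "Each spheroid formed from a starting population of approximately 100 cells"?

The first place you could lose cells is between the tube and the lid, through settling or sticking to plastic. But you're stirring the suspension, and counting test dispenses measures what actually leaves the tip. Random sampling at a mean of 100 gives a standard deviation of about 10, so if your 11 is a standard deviation, it's just what a well-mixed suspension should produce. Ten counts put the mean within roughly eight cells, and 98% viability takes away only about two per drop.

Once the lid is inverted, the cells settle towards the bottom of the drop, away from the plastic, and they have no route into a neighbouring drop. A 10 µL drop can evaporate, but the PBS limits that, and losing water wouldn't change how many cells you put in. They could split among several aggregates, which would break the link between cells per drop and cells per spheroid. However, you've stipulated one compact spheroid in every drop, which also means you aren't selecting a few successful ones.

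Some cells might remain loose or die, and others will probably divide over 48 hours. So the finished spheroid needn't contain 100 cells, and you wouldn't know that every original cell joined it. Does your sentence claim either? It only names the starting population from which the spheroid formed, and that is what your counts estimate.

After that, transfer into agarose might shed cells or slightly alter the shape. That could bear on agreement between brightfield and light-sheet sizes, but it cannot change the number seeded two days earlier. Even the word "each" is reasonable, since you'd expect about 95% of drops to receive roughly 80 to 120 cells, a spread that "approximately" fairly covers.

So yes, with those results you'd be justified in writing the sentence as it stands.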